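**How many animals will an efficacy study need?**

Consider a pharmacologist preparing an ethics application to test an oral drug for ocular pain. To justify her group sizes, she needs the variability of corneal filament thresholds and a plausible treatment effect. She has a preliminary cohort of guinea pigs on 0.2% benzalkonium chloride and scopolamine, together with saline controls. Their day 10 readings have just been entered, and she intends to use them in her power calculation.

Those readings describe the wrong state. Around day 10, corneas are injured and almost insensitive, whereas by day 21, despite continued dosing, ulcers have mostly healed and hypersensitivity has emerged.

She should continue induction under veterinary supervision and remeasure on day 21. Because this timetable is sparsely documented, she must verify healing, persistent dryness and sensitivity above controls. She then needs roughly 16 × (SD/difference)² animals per group for 80% power at two-sided 5% significance, using the between-animal standard deviation and smallest worthwhile difference. The main study should use that same baseline day and maintain induction throughout treatment.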